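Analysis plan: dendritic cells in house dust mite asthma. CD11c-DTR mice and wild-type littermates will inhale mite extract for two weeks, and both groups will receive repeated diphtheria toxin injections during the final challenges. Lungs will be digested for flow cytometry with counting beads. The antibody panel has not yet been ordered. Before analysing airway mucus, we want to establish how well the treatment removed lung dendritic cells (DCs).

Depletion will be assessed for each subset. In fungal airway allergy, daily toxin leaves total lung DCs undiminished in Cd11c.DOG mice, because a gain in CD64+ inflammatory DCs offsets the loss of conventional DCs. This is not established for mite allergy, so we will check for it.

1. The panel will contain MHCII, CD11c, XCR1, CD11b, Mgl2, CD64, MerTK and Siglec-F.
2. Macrophages will be excluded using MerTK and Siglec-F. CD64 will not be an exclusion marker, since that would remove inflammatory DCs too.
3. XCR1+ cDC1s, Mgl2+ cDC2s and CD64+ DCs will each be reported as numbers and proportions beside the total, against the challenged, toxin-treated littermates.
4. Loss of cDC1s and alveolar macrophages will confirm toxin activity.

If those two populations persist, we will check the toxin, dosing and genotypes. If totals and subsets fall together without a CD64+ gain, we will report straightforward depletion. If conventional subsets fall while CD64+ DCs rise, we will accept that the toxin worked and report both changes, regardless of the total.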